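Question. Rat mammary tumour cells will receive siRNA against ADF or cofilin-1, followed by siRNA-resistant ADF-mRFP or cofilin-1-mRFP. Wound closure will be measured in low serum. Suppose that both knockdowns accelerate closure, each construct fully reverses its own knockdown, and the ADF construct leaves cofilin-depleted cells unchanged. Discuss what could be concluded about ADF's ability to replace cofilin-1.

Model answer. Off-target silencing is the usual worry, but reversal by each resistant construct sets it aside.

More serious is that a negative result comes solely from a protein with something added. Additions can interfere with particular interactions while leaving other properties normal. The human TRPM2 channel with a triple HA tag reaches the membrane but opens poorly, probably because a neighbouring gating domain is disturbed.

Here mRFP may restrict something ADF needs chiefly when cofilin-1 is missing, making redundant proteins appear specialised.

We can conclude only that this fusion does not substitute. Its self-rescue is no guarantee, because untagged ADF can replace cofilin-1 in an assay where the fusion corrects only ADF loss. Repeat with both proteins untagged, using a separate fluorescent marker and comparing expression by immunoblot. Non-redundancy is supported only if adequately expressed native ADF rescues itself yet fails where cofilin-1 succeeds.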